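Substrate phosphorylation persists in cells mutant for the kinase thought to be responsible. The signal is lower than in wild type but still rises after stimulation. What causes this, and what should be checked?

The likeliest explanations are that the mutant retains some kinase activity or that a second kinase phosphorylates the same site. Check the allele first, because a weaker but still inducible response is just what a partial loss of function gives.

Find out what the lesion is, and how and in which cells it was shown to be null. Point mutants can retain activity, insertions can be spliced around, and frameshifts can be bypassed by exon skipping or downstream initiation. A weakened splice site can allow some normal splicing, so protein undetectable in one cell type may be present in yours. Confirm the genotype, sequence the cDNA, and blot your own cells, ideally beside a validated deletion, with an antibody that would detect a shortened protein containing the catalytic domain. In edited pools or conditional knockouts, also look for cells that escaped deletion.

The quickest functional test is to stimulate wild-type and mutant cells after 30 to 60 minutes with a selective inhibitor of that kinase. If the remaining response disappears, ideally also with an unrelated inhibitor or knockdown, residual activity is likely, and you need a deletion removing the catalytic domain.

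If the response survives in a verified null, test paralogs and other kinases activated by your stimulus, inhibiting or depleting each in both backgrounds. A larger effect in the mutant suggests redundancy or compensation. A time course and a gentler stimulus help, since strong stimulation recruits parallel pathways. If no candidate fits, stimulation may be inhibiting a phosphatase, which you can test by following signal decay after broad kinase inhibition.

Check the readout alongside this, because phospho-antibodies can recognize similar sites on other proteins. Phosphatase treatment shows that the signal depends on phosphate, but substrate depletion or a nonphosphorylatable mutant is needed to establish its identity. Normalize to total substrate within the linear range.

Finally, restore the kinase at near-endogenous levels, with a kinase-dead control, to confirm that its loss explains the reduction. For now, the data suggest that it contributes, but leave open whether it is essential.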